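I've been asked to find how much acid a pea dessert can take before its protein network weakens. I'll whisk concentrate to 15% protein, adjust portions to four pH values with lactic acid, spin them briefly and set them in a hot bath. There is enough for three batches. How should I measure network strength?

Squashing cores would be easiest, but the reading depends on both the material and whatever interrupts it. If my treatment changes the interruptions, I'll credit their effect to the material.

I remember a microscope that measures height with a hovering pipette. It hovers closer over strongly charged surfaces, so a weakly charged film on a strongly charged support looks too thick. The reported height contains charge as well as thickness.

What else could acid put into my hardness readings? It can turn a concentrated suspension into a feeble gel before cooking, and even 10–100 Pa of storage modulus can hold whisked-in bubbles. A brief spin won't reliably clear them. Pressure would shrink them, but my bath will merge them into cavities. Those probably lower hardness, so I could set the acid limit too cautiously.

I'll make the set gels' storage modulus my main measure, since cavities generally affect it less than fracture. That means a roughened plate, a strain sweep to find the linear range, and comparison at 1 rad/s. I'll also compress matching cores and photograph a cut face at every pH. Softening with growing holes and unchanged modulus will go down as suspected defects. Falling hardness and modulus without visible holes will mark a plausibly weaker network.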